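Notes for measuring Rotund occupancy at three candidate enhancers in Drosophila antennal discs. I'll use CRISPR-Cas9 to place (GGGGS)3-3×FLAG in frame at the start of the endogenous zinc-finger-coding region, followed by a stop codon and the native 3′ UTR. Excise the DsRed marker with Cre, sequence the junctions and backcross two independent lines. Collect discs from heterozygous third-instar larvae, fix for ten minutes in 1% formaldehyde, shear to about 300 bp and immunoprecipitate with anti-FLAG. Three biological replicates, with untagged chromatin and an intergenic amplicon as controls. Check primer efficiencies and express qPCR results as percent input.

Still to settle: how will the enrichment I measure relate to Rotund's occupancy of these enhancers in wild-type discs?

The thing to work out first is which protein your edited allele will make. Translation will run through Rotund's N-terminal portion, reach the linker and FLAG at the start of the zinc-finger region, and then stop. The tagged product therefore lacks the zinc fingers that recognize DNA. Keeping the native 3′ UTR may preserve expression, but it cannot restore that domain.

Heterozygosity hides the problem. The untouched allele supplies functional Rotund, so the discs may look normal and the enhancers may be occupied as usual, but that protein carries no FLAG. Your antibody will recover only the truncated form. Junction sequencing will confirm the intended edit, and both lines may agree because they share the same design. Neither untagged chromatin nor the intergenic amplicon would reveal that a negative result was false.

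Could the fragment still reach the enhancers through partner proteins or full-length Rotund? Formaldehyde can capture such indirect contacts, but the fragment would have to be stable, enter the nucleus and be recruited nearly as well as the intact protein without binding DNA. Nothing here supports that, and any residual signal would reflect tethering or nonspecific association with open chromatin.

I would expect percent input close to the untagged and intergenic backgrounds at all three enhancers, even if Rotund occupies them strongly in wild-type discs. No scaling for the single tagged copy can recover the true occupancy. Before injecting, move the linker and 3×FLAG to just before the native stop codon of the zinc-finger-containing isoforms expressed in the antennal disc, preserving the whole coding sequence. Confirm a full-length band by western blot and the expected nuclear pattern in discs, and check that the allele gives no rotund phenotype when homozygous or over a null. Your ChIP-qPCR plan can then provide a reasonable relative measure of occupancy, averaged across the disc.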